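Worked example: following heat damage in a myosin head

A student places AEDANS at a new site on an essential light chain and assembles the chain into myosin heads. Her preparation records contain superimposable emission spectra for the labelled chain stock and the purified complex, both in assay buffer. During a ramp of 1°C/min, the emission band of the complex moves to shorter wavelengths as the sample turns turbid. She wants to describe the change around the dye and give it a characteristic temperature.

A blue shift ordinarily indicates that the dye has entered less polar surroundings. With a labelled subunit, this can mislead when the free subunit is already bluer than the bound one, because simple release then imitates burial in denatured protein. Here the stock and the complex have the same spectrum. Moving from one state to the other would leave the signal unchanged, so the student can use the conventional interpretation.

She should subtract the background from spectra excited at 365 nm and compute L = I450/I535 at each temperature. After scaling L from zero to one between the baselines on either side of the step, she fits P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. The parameter T0.5 locates the transition, and d describes its breadth.

The result is an apparent midpoint for probable burial of the dye in unfolded or aggregated protein, consistent with the turbidity. The heating rate belongs beside it because denaturation is irreversible. The light chain may or may not detach along the way, since this label is blind to detachment itself.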